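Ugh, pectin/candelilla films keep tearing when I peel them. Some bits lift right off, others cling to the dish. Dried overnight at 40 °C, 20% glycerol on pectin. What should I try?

Try conditioning the films in their dishes for a day at 50 to 55% relative humidity before peeling, for example in a closed box over saturated magnesium nitrate. With only 20% glycerol, pectin straight from a 40 °C oven is probably too brittle to pull away from any spot that grips. Then run a scalpel around the rim and peel slowly at a low angle with a thin spatula underneath. If that helps but they still crack, raise glycerol to 30% next time.

The next suspect is the dish, especially if the film bends happily but still clings. Pectin grips glass and scratched surfaces, so use new, untreated polystyrene dishes.

Patchy release can also come from uneven wax or thickness, so hold a film up to the light. If the sticking follows cloudy and clear patches, homogenize at 80 to 85 °C with a preheated head, since candelilla melts at around 70 °C, and cast promptly. If it tears on a thin side or clings where it's thick and tacky, level the shelf and dry a little longer. Aim for a dry thickness of about 60 to 100 µm.

For the next batch, compare 20 and 30% glycerol in fresh dishes and condition both. If they still stick, cast on PTFE or a silicone mat. Avoid oiling the dishes, which would distort contact angle and barrier measurements.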